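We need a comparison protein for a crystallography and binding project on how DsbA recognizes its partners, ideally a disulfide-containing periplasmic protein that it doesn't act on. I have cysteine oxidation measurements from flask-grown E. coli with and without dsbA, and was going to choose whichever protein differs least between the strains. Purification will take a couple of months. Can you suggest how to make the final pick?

Your measurements sum every route to a disulfide, including DsbA-independent oxidation in aerated flasks, so an unchanged protein could still be a partner. Before purifying, regrow both strains from low density in screw-cap tubes sealed with no air space, alongside shaken cultures. Acid-quench immediately upon opening, and compare the strains within each condition. Drop any protein whose oxidized signal per protein repeatedly falls 1.5-fold or more in the mutant. Support for this test is modest, so check that sealing deepens mutant OmpA's signal loss, and treat your pick as provisional.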